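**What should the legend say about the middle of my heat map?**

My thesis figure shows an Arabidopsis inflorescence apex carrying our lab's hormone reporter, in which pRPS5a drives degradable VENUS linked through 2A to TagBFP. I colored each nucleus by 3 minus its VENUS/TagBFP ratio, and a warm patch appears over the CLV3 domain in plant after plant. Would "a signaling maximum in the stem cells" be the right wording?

**Accepted answer**

Two things can produce that patch: hormone-triggered degradation, and an unexplained central drop in VENUS/TagBFP that this construct shows even with its degron removed. Both are reproducible, and they can coexist.

To separate them, map an otherwise identical nondegradable reporter using the same microscope settings. Take center/periphery values from each plant's raw ratios, before subtracting from 3. Divide your sensor's average by the control's, and resample plants in both lines for an interval. Your wording needs a result clearly under one. Meanwhile, write "the ratio is lower at the center" without assigning a cause.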